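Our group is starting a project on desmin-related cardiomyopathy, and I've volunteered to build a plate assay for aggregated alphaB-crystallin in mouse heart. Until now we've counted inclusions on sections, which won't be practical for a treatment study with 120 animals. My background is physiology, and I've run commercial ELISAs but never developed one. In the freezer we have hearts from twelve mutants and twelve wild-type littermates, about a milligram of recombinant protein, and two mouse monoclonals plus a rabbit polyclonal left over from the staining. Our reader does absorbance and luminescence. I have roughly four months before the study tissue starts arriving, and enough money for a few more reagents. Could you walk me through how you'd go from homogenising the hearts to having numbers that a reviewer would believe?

I'd separate soluble from insoluble protein, dissolve the pellet and measure its alphaB-crystallin by sandwich ELISA. The native protein forms large oligomers, so a same-antibody aggregate assay would also light up healthy hearts.

- In month one, establish extraction. Homogenise 20 mg of ventricle in ten volumes of cold buffered saline with 1% Triton and protease inhibitors. Spin at 16,000 g for 20 minutes, save the supernatant, wash the pellet and dissolve it in 8 M urea without heating. Confirm mutant enrichment by western.
- In month two, try each monoclonal for capture at 2 µg/mL. Detect with the polyclonal and cross-adsorbed anti-rabbit HRP, avoiding endogenous mouse IgG, then TMB. Dilute urea below 0.2 M and match it in recombinant standards, initially 0.1 to 100 ng/mL.
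- In month three, show parallel dilution, 80 to 120% spike recovery and between-plate CVs below 15%.
- In month four, run all 24 hearts blind and compare with inclusion counts where available.

Report insoluble protein per milligram of tissue alongside the soluble amount, since treatment could change expression. Randomise groups across plates and include pooled QCs on each. If neither pair works, buy a matched pair or use a filter trap.

Standardise time to freezing now, because ischaemia drives alphaB-crystallin into the insoluble fraction even in normal hearts.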